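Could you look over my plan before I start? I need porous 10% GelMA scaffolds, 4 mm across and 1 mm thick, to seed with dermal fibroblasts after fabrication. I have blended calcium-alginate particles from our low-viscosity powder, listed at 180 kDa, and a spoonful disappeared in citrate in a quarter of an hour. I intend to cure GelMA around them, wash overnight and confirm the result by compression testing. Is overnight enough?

Probably not, and even two days may leave alginate inside. Your spoonful shows that citrate undoes the crosslinks. Inside a scaffold, the released chains must also cross cured GelMA, which appears to retain polymer as long as yours.

Change the powder first. Dissolve it in water at 20 mg/mL, cover it and keep it stirring for three days at 80 °C to bring it near 16 kDa. Dialyze against water in 3.5 kDa tubing, lyophilize and remake your particles.

After curing, give the scaffolds 48 hours at 37 °C in phosphate-buffered saline with 55 mM sodium citrate. Rinse thoroughly before the fibroblasts go on.

Compression cannot confirm removal, because a half-emptied scaffold is about as soft as an empty one. Instead, make pilots from heated and unheated fluorescein-labeled alginate, and image their centers before and after washing. Other groups have had mixed outcomes, and the support is only qualitative imaging, so let your pilots decide. If the heated version still glows, wash longer and have its molecular weight measured.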